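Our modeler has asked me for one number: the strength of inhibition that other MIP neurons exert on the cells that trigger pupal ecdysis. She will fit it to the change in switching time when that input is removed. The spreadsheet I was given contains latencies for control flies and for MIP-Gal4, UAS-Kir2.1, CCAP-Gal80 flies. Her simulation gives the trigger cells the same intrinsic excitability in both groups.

The pairing of CCAP-Gal80 with MIP-Gal4 catches my eye. It leaves some Gal4 working in the trigger cells of abdominal neuromeres 1–4, so they may carry Kir2.1 and be less excitable than she assumes. That should push latency upward and the fitted inhibition downward, by an unknown amount. Flies can still switch early with this leak, so the spreadsheet cannot reassure me.

I need latencies from flies carrying Burs-Gal80 or, preferably, the narrower Pburs-Gal80. These promoters are active in the same cells and do repress this driver there. I will time both, along with the original genotype, parents and flies lacking Gal80.

Because that advantage is known only from qualitative larval images, I will also stain mCD8-GFP versions at ecdysis, segment by segment. Trigger cells should have CCAP and no GFP, while the other MIP neurons stay green.

She will get the estimate from whichever line passes. I will tell her that the silenced population probably includes the bursicon-negative CCAP cells in neuromeres 8–9, which could also shift the number.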